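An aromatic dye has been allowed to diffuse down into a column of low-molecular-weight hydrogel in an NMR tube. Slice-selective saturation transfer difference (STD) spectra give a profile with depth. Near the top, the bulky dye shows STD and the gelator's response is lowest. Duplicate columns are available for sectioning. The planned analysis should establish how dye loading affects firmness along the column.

Depth profiles of STD will not be converted directly into softness. Fibres lack a fixed number of sites, so bulky, exchanging dye may join and stiffen them while lowering gelator STD. For each slice, we will quantify dissolved gelator from fully relaxed spectra against a coaxial standard and compare it with a dye-free column. Matching wet sections will undergo carbon-13 cross-polarisation magic angle spinning NMR. Broad dye peaks with less dissolved gelator will suggest reinforcement, while more dissolved gelator will suggest softening. Because incorporation does not guarantee stiffening, rheology will check both.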